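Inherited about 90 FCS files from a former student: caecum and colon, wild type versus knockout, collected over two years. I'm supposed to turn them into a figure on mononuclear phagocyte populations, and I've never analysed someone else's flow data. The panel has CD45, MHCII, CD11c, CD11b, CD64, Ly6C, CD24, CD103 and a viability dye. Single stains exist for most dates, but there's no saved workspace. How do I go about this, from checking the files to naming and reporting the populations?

Build one gating template on a good experiment, then apply it by date, blinded to genotype.

1. Back up the originals and tabulate mouse, tissue, genotype, date and settings from headers and notebooks.
2. Rebuild compensation for each date. Where controls are missing, try the embedded matrix or one from matching settings, and inspect it.
3. Exclude unstable flow using time plots, then gate live CD45+ singlets.
4. Divide CD11b+ CD64-low-to-high cells into Ly6C-high MHCII− monocytes, Ly6C+ MHCII+ intermediates and Ly6C− MHCII+ CD64+ macrophages.
5. Split Ly6C− CD64− CD11c+ MHCII+ cells by CD103 and CD11b, with CD24 as support. Use marker names, since XCR1 and lineage exclusion are missing. Call the CD103− CD11b+ subset "CD64− CD103− CD11b+ mononuclear phagocytes", noting that in colon it probably overstates DCs because some macrophages are CD64− CD24+. If your conclusion rests on it, stain more mice with CD14 and CD26 to separate CD26+ DCs from CD14+ CD26− macrophages.

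Show representative gates and per-mouse percentages of CD45+ cells, separately by tissue. Compare genotypes only on dates containing both, including date in the model, and avoid pooling fluorescence intensities.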